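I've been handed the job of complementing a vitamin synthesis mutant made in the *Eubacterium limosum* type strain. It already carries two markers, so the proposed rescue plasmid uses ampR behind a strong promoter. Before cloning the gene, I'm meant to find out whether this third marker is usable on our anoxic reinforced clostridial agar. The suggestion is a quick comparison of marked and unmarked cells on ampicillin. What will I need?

I should pour carbenicillin plates alongside the ampicillin ones from day one. In the parent strain, ampR selects on about 15–25 µg/ml carbenicillin, even though it can appear useless on ampicillin agar. The quick comparison could cost me a marker when I have few to spare.

My mutant's limits may differ, so I'll titrate both drugs at 0, 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. Tripling the dose each time would leave gaps wider than the range I'm hunting for.

Each plate gets 5 µl of ampR culture on one side and 5 µl of the mutant without ampR on the other, then goes to 37°C. I want the first dose that leaves the control side bare and the last that still supports ampR cells.

Within that span, I'll check that equally diluted cultures give colonies with ampR and none with empty vector. Fresh transformants, a no-DNA plate and plasmid PCR come last.

I'll order carbenicillin today and pencil in 20–25 µg/ml for the complementation.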